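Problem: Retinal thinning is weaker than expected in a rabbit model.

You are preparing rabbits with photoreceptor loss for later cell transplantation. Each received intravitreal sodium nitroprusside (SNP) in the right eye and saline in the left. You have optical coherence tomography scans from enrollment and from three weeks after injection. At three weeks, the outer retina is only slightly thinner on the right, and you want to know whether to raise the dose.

Measure each eye against its enrollment scan, and add rabbits given only saline in both eyes, before changing the dose. SNP can injure the opposite eye, so two damaged retinas may look alike. This rests on limited ground squirrel evidence and needs checking in your rabbits.

Calculate loss as 1 − final thickness/enrollment thickness. Subtract the saline-only rabbits' mean loss from the mean loss in SNP eyes, counting each rabbit once. Repeat for the treated rabbits' left eyes. Excess loss there means that your original comparison understated the injury.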